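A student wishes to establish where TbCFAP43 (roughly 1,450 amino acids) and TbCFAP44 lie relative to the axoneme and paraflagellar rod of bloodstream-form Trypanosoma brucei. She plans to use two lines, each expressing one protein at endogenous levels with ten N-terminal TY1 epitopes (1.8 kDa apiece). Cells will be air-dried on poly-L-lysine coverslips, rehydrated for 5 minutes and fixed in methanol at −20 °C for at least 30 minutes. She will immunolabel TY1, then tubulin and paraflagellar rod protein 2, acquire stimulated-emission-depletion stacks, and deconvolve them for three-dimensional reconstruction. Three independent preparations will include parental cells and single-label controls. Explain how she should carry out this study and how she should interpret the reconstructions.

Ten TY1 epitopes add 18 kDa, about a tenth of TbCFAP43's roughly 160 kDa. Could that misplace the proteins? The tag is smaller than GFP, and endogenous expression leaves little surplus to occupy abnormal sites. Failed transport or docking would give weak, diffuse or basal staining, and is very unlikely to build an orderly line at a new position, especially for both proteins. A sharp flagellar pattern can therefore be trusted.

She should proceed as planned, setting background with parental cells and checking bleed-through and antibody cross-reaction with the single-label controls. After aligning channels and deconvolving consistently, she should take cross-sections along well-preserved flagella, distinguish the axoneme from cell-body microtubules, and measure TY1 position along the axis from axoneme to rod in each preparation.

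Overlap with axonemal tubulin indicates an axonemal location, and overlap with paraflagellar rod protein 2 indicates the rod. A reproducible line between them places the protein at the rod-facing side of the axoneme or in the connecting zone, to within several tens of nanometres.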